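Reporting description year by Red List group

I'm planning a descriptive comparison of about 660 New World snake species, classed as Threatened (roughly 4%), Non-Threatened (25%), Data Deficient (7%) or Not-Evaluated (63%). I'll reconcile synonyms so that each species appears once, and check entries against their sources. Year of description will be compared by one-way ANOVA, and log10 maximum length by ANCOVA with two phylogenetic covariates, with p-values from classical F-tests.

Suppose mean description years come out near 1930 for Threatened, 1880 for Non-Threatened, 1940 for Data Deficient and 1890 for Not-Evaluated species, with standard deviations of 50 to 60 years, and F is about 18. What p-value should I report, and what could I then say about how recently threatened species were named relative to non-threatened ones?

Let's turn the percentages into counts: roughly 26 Threatened, 165 Non-Threatened, 46 Data Deficient and 416 Not-Evaluated species. With those means and a standard deviation near 55 years, we recover an F of about 18, so the figures hang together.

Should we trust the classical test? Description years are bounded, bunched in historical bursts and probably skewed, and our groups are very unequal. That would matter most if the small groups had much larger variances, but standard deviations of 50 to 60 years are close. The bounds also limit outliers, so even a mean of 26 species should be approximately normal. The exact far-tail probability may shift, but it would need to move by about nine orders of magnitude to lose significance.

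The overall test only tells us that some groups differ, so we need our particular contrast. The gap is 50 years, with a standard error of roughly 55 × √(1/26 + 1/165), or 11.6 years. That gives t near 4.3, and p around 0.0001 after allowing for six pairwise comparisons.

We can therefore report F(3, about 656) ≈ 18, p < 0.0001 (nominally about 3 × 10⁻¹¹). Threatened species were named about 50 years later on average than Non-Threatened ones, with a rough unadjusted 95% interval of 27 to 73 years. That describes the species assessed so far, without implying that late description causes threat or that the same gap holds among the unevaluated majority.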